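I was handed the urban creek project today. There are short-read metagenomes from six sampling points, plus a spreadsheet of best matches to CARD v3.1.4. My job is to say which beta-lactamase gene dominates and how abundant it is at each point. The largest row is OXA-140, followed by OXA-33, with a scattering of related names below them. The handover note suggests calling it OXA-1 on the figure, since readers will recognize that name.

Before choosing a label, I need to see what sequences sit behind those rows. In this release, both leading entries are exact but incomplete copies of OXA-4. Reads from one gene can tie across all three, so their ranking tells me little. Writing OXA-1 would throw away my best clue.

I'll align the references with the rest of their family and fold each contained entry into its full-length allele, keeping alternatives if several contain it. That makes OXA-4 my candidate, however small its own row is. Rerunning the search with ties retained will show how many reads are ambiguous.

The name still has to be earned from these creek samples. I'll assemble each one and compare the predicted gene across all 831 bp, checking runner-up hits too. Then I'll map reads back to see whether distinguishing bases agree or reveal a second allele.

For abundance, each read counts once in (gene reads / 831) / (16S reads / 16S length). If assembly fails, my caption will say "OXA-1 family, probably OXA-4" and list both merged labels.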